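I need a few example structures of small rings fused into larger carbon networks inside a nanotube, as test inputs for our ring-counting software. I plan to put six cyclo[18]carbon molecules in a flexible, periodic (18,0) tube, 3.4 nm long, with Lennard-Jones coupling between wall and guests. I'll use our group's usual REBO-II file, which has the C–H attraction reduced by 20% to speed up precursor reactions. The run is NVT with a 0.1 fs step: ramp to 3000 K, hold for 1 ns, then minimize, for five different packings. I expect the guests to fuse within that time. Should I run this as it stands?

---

Does the altered parameter file matter here? That is my first concern, because weakening an attraction changes the chemistry. But the change is to the C–H term. Cyclo[18]carbon contains only carbon, and a periodic tube has no ends to cap with hydrogen. With no C–H pairs, that term is never used. The carbon interactions should be ordinary REBO-II.

Will the guests fit and meet? An (18,0) tube is about 1.4 nm wide. Each ring is roughly 0.75 nm across, so it fits snugly and can tilt or bend. There are 108 guest atoms in 3.4 nm. That is about half the loading of a packed row of C60 molecules. I expect frequent contact without extreme crowding.

Is a nanosecond long enough? Very likely. The rings consist of two-coordinate carbon atoms that can readily form a third bond. At 3000 K in a confined space, I expect cross-linking and rearrangement into patches of pentagons, hexagons and heptagons. Some chains may remain. Perfect cages could take much longer, but you do not need them.

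Could the wall or the integration fail? A pristine tube should generally survive this temperature for so short a time. Lennard-Jones coupling alone cannot bond the guests to it. The 0.1 fs step is conservative for carbon, and ten million steps are affordable for about 700 atoms.

What about the accuracy of REBO-II? Its short cutoff can distort reaction barriers and ring populations. That would matter if you wanted rates or mechanisms. Your software only needs varied, fused networks, and five packings should supply several.

Yes, I would run it as it stands. I am fairly confident you will get usable test structures.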